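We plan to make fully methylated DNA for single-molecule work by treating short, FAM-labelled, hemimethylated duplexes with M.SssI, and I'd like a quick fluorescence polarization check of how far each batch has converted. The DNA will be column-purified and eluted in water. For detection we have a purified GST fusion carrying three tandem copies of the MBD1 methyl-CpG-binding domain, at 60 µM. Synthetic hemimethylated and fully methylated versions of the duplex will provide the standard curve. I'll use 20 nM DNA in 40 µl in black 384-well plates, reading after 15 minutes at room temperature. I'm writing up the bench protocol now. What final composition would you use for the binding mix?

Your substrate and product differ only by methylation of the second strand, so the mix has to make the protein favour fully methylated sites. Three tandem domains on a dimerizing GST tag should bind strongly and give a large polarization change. But what stops that strong binding from capturing the hemimethylated duplex too? Up to six domains can grip the phosphate backbone regardless of methylation. If both standards saturate, the curve is flat and no calibration can rescue it. Salt screens those charge contacts, so ionic strength is the setting to get right, and an ordinary buffer may be too weak.

Principle alone won't tell you where selectivity appears. Limited experimental evidence on tandem MBD1 suggests that roughly physiological salt tends to give essentially no discrimination, whereas around 400 mM works, with micromolar protein to offset the weaker binding. Not every lab finds the same behaviour, so verify it with your own preparation.

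Write in 20 mM HEPES at pH 7.4, 400 mM NaCl, 0.5 mM EDTA, 0.5 mM DTT, 1.5 µM fusion protein and 20 nM duplex. For each well, mix 20 µl of 40 nM DNA with 20 µl of double-strength buffer containing 800 mM NaCl and 3 µM protein, a twentyfold dilution of your stock. Before measuring batches, run your two standards and an equal mixture, looking for a wide gap with the mixture halfway. I am fairly confident in this recipe, though your duplex may need modest tuning.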